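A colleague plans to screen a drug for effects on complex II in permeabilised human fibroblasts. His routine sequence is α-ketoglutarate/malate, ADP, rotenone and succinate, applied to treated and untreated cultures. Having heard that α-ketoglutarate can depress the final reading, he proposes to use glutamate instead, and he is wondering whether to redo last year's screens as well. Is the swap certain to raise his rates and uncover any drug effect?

It is a sensible swap, but he cannot count on that outcome in fibroblasts. With isolated mouse brain mitochondria, the answer about rates is yes. There, α-ketoglutarate/malate takes something like 40% or more off the succinate rate obtained after glutamate/malate, despite rotenone, and can bury a difference of around a fifth. For permeabilised human cells, a gain is a reasonable expectation that he should verify.

New screens can move to glutamate now, as the change is nearly free. Repeating a year's work deserves a pilot first. He should divide treated and untreated cells among three starts: glutamate/malate, α-ketoglutarate/malate and no prior substrate. All receive ADP, rotenone and succinate, and the latter two also receive glutamate once the rate levels off.

His old protocol stands if it reproduces both the absolute rates and the drug effect of the glutamate/malate runs, and the late glutamate does nothing. Otherwise, the comparisons he relies on need repeating, since no uniform multiplier will reveal a masked effect. I would approve the swap today and let the pilot decide about the repeats.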